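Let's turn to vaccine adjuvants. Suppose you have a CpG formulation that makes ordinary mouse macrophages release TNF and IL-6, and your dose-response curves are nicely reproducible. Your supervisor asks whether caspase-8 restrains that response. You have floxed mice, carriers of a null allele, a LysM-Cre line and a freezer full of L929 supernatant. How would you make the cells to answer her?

Choose flox/flox LysM-Cre marrow, and feed it recombinant M-CSF at 100 ng/mL. You'll be tempted by flox/null and that free supernatant, but the pairing can leave you without knockouts. We suspect that when one cut suffices, progenitors lose caspase-8 too soon and die, and undeleted cells inherit the dish. Needing two cuts may buy time. Start without necrostatin-1 or Ripk3 deletion, because both hide much of your cytokine effect. Now, the explanation is unproven and labs get mixed results, so run a pilot, count your macrophages, and confirm deletion by PCR and blot.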